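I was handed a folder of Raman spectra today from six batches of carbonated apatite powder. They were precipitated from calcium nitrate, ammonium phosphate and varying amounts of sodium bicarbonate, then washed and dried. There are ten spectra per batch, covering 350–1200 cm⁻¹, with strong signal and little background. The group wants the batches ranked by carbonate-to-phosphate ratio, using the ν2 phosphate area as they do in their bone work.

Is there any reason not to integrate ν2 directly? In bone there would be, because the organic matrix puts a shoulder near 393 cm⁻¹ that either gets counted as phosphate or spoils the baseline, and it has to be fitted separately. These powders were made from inorganic salts and contain no collagen. There is no matrix contribution to remove, and I only need the total band area, so ordinary integration will do.

My steps will be as follows.

1. I will look through the spectra, remove cosmic-ray spikes and apply the same background correction throughout.
2. I will overlay the batch means and choose flat stretches on either side of ν2, probably around 370–378 and 495–505 cm⁻¹. They need to clear the tails of the broadest band in the set.
3. I will subtract a straight line between those stretches and integrate the entire envelope, using identical limits for every spectrum.
4. I will integrate the carbonate band near 1070 cm⁻¹ above its own local baseline, again with fixed limits. It overlaps ν3 phosphate, so I will treat the result as a relative index and will not quote a weight percentage.
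5. I will divide the carbonate area by the ν2 area for each spectrum, then calculate a mean and standard deviation for each batch. The ten spectra tell me about variation within a powder, not about how repeatable the preparation is.
6. I will note the width of ν1 phosphate near 960 cm⁻¹. Relative ν2 area increases as crystallinity decreases, so any large difference in width between batches should be reported beside the ratios.
7. I will shift the integration limits by a few wavenumbers to see that the order holds, and mark batches as tied where the scatter does not let me separate them.

The group will get a ranked table of directly integrated ratios, with the limits and ν1 widths listed.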